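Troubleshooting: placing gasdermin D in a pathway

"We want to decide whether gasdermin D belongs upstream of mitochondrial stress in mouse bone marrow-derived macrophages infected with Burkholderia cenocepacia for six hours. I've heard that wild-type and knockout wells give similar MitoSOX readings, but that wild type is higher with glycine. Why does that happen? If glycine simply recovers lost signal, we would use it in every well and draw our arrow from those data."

**Cause.** The reason has not been settled. It is known that wild-type cells lyse more, and that glycine lowers their lysis to near the knockout level. Lysis may hide a stronger wild-type signal. Alternatively, glycine could create part of the gap by holding damaged cells together while they continue making oxidants. It is thought to leave gasdermin pores active, and protected wild-type cells retain more cleaved caspases. It also reduces the release of some cytokines even when gasdermin D is absent.

**Decision.** Keep the glycine-free wells. Protected wells alone cannot order the pathway in an ordinary infection, and equal readings from unequally lysed wells cannot exclude an upstream role.

**Action.** Run infected and uninfected cells of each genotype in plain medium and in 5 mm-independent, continuously maintained glycine at 5 mM, starting an hour before infection. Confirm that glycine matches lactate dehydrogenase release, using 100 × (sample − uninfected)/(fully lysed − uninfected). Show both sets of readings. If the protected knockout reads lower, draw the arrow from gasdermin D to the mitochondrial signal and label it "under glycine."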